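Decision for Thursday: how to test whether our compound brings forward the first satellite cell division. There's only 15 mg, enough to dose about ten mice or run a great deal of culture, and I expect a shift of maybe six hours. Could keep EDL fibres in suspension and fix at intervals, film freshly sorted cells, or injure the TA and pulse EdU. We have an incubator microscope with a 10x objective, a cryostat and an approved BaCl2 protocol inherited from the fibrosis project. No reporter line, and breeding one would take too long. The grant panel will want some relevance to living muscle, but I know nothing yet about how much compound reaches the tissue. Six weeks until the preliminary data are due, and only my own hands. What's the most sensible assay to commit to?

Commit to filming freshly sorted cells. It times each division directly, needs no reporter and uses little compound, whereas ten mice with unknown exposure could easily give an uninterpretable negative.

1. In week one, pilot plating density and toxicity on laminin or thin Matrigel.
2. In weeks two to four, film vehicle and three doses in cells from four mice, every 10 to 15 minutes for 72 hours. Track about 100 cells per condition, expecting first divisions around 36 to 48 hours, and compare medians by mouse.
3. In week five, confirm on EDL fibres fixed at 36, 42 and 48 hours, giving the panel evidence within the niche. Fibres are also your fallback if sorting disappoints.

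Propose BaCl2 with EdU in the grant, after measuring tissue exposure. Check the inherited protocol's volume and plan to pilot 10 µl of 1.2%, since the usual 50 µl kills more satellite cells and delays the division you want to time.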